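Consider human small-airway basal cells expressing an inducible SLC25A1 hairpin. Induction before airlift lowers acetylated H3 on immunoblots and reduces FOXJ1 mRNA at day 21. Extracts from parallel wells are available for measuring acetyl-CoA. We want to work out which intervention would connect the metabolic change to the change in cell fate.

An extract reports a sum: total acetyl-CoA = mitochondrial + ACLY-derived + ACSS2-derived + other.

The hairpin restricts the second term. ACSS2 increases the third, which repairs fate only if the two are interchangeable. Here, expect ACSS2 plus acetate to worsen ciliation, although functional separation remains an inference.

Therefore, replenish the second term with citrate. Entry requires a transporter these cells nearly lack, so introduce SLC13A5, then supply or withhold citrate and verify uptake. Because the sum cannot establish rescue, compare FOXJ1 expression and ciliated area, looking for partial restoration.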